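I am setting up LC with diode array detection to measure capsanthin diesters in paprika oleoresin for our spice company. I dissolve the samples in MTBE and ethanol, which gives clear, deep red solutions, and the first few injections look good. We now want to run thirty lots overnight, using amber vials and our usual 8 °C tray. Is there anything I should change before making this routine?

Yes, set the tray to 20 °C, and protect the pigments from oxidation with 0.1–0.2% butylated hydroxytoluene during preparation.

Very apolar carotenoid esters can slowly leave solution in the cold, even with MTBE present. Amber glass cannot stop that, so lots late in your queue could look weaker than they are. With concentrated zeaxanthin dipalmitate, a tray at 10 °C can cost roughly a tenth of the signal each hour. Crystallization is the likely cause, though it is unproven, and your capsanthin esters need their own check.

Load your strongest solution, inject it immediately, and repeat hourly for as long as thirty lots would take. Fit each compound's area against hours. The drift in percent per hour is 100 × slope / intercept.

If the diesters fall while free capsanthin stays level, bring the vial to room temperature, mix it, and inject again. A restored peak points to precipitation. In that case, dilute the samples, warm the tray further, or add as much MTBE as peak shape permits. Measure repeatability only after the trend has gone.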